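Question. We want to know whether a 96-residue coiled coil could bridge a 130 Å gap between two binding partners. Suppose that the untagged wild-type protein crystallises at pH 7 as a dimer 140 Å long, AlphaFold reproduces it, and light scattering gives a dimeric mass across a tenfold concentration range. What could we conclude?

Model answer. An artefact of construct engineering is the obvious worry, but this protein is untagged and wild type.

The weakness is that all three observations could overlook the same thing, and adding observations with a common blind spot raises confidence without raising accuracy. Deep-sea clams can look uniformly small at every station sampled with shallow gear, possibly because the large ones burrow beneath it.

Here nothing samples shape in solution. Crystallisation and prediction can settle on one wrong packing, probably because the alternatives differ little in energy, while mass only counts chains. Two hairpins in a four-helix dimer would weigh the same but reach only about 70 Å.

We could conclude only that the protein is dimeric and that prediction resembles crystal. Before claiming a bridge, measure length and cross-sectional radius by size-exclusion-coupled small-angle X-ray scattering. An extended dimer should give about 140 Å and 8–9 Å, whereas half that length and 10–14 Å indicate folding back.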